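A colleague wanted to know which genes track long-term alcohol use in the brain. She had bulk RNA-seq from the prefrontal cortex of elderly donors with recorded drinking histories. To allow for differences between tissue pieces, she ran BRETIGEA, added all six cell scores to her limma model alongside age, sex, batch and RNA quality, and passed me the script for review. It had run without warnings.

Each score summarizes a marker list, and one appears even when the markers share almost nothing. In aged cortex, BRETIGEA's oligodendrocyte progenitor (OPC) markers typically intercorrelate near 0.1, against 0.4–0.8 for other types, so their score shifts with the genes chosen. I recommended adjusting only for neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. To confirm, she should calculate each type's median pairwise marker correlation, then rescore 100 times using 50 random markers from its top 500 (25 of 250 for OPCs). Types whose markers and repeated scores both correlate poorly stay out.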